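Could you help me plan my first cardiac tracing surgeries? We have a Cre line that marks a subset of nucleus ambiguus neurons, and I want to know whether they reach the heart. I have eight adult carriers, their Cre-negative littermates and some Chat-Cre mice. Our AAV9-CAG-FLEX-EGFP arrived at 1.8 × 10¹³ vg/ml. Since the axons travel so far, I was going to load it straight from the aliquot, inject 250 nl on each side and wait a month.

Your timing is fine, but use far less virus. Mice given AAV in this part of the medulla can recover beautifully and then become suddenly ill two to three weeks later, before your month is up.

Add 2 µl of stock to 18 µl of cold sterile PBS, giving 1.8 × 10¹² vg/ml. On the right side only, make three 50 nl injections spaced about 300 µm rostrocaudally, holding the pipette for five minutes each time. Multiplying titer by nanoliters by 10⁻⁶ gives 2.7 × 10⁸ vg, against 9 × 10⁹ per mouse in your draft.

This is a reported starting point without a dose-response curve behind it, so run a few Chat-Cre mice to the endpoint before committing your carriers. Agree on humane endpoints and track weight, breathing and activity daily. Cut the dose further if they deteriorate late.

Stain heart sections for GFP and PGP9.5, with 0.1% Sudan Black to suppress background. Check that ChAT-positive ambiguus cells are labeled while the dorsal motor vagal nucleus and Cre-negative littermates are blank. If your subtype shows no projection, the Chat-Cre hearts are your positive control.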